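A fluorescent wall-binding protein is put on a panel of bacteria to learn which species it recognises. You might add EDTA to open up their surfaces. But some true binders then go dark, possibly because EDTA strips the layer they are recognised by, or takes away necessary metal ions. The step that lets you look can remove what you were looking for.

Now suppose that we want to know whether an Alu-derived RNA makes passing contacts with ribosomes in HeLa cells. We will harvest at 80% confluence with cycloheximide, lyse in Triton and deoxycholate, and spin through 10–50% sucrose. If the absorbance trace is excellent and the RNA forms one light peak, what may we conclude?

Notice that we are again asking a fragile association to come through the preparation, and fragile things give way before robust ones. The ribosome is our bacterium, the RNA our probe, and lysis and centrifugation our EDTA. The trace says that ribosomes survived. The light peak says only that the RNA is off them now, and calling it unbound in the cell could be quite wrong.

The microbiologist can leave EDTA out. We need our gradient, so we cross-link first, and surprisingly hard: about 2% formaldehyde, ten minutes, room temperature. The usual mild doses can fall well short. Quench, then sonicate on ice to open the toughened cells. Yes, fixed polysomes survive that. Find your own dose by trying 0, 0.5, 1, 2% and one higher, measuring the proportion of RNA at 40S and heavier. Let the peaks spread, and keep climbing until that proportion flattens or the next dose spoils lysis.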